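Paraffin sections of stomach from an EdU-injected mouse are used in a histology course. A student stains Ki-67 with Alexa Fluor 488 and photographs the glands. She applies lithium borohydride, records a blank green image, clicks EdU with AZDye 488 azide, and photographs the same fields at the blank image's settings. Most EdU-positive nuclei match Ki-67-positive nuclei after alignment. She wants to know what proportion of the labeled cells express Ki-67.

**1. When does sharing a channel between EdU and an antibody create false double positives?**

It does so when the antibody is imaged after the click. AZDye 488 attached to EdU resists borohydride in mouse paraffin sections, so its light enters later green images and is mistaken for the new marker.

**2. Could that account for this student's overlap?**

It could not, because she photographed Ki-67 before the EdU carried any dye. The blank image also shows that the antibody fluorescence was gone before she recorded EdU. Each photograph therefore represents one stain. Borohydride given beforehand does not noticeably weaken the click reaction, so her EdU detection can be read normally too.

**3. How should she obtain and interpret the proportion?**

She should segment the nuclei, apply her normal threshold to each image, and divide the double-positive count by the total EdU-positive count. No carryover correction or fresh section is needed. She can conclude that most labeled cells in these fields contained detectable Ki-67 when the tissue was fixed.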